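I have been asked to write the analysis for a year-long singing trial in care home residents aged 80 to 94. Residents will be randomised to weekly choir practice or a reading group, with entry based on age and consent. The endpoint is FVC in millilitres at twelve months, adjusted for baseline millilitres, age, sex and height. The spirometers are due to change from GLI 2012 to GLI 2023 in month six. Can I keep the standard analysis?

Very old participants and a change of reference make me stop for a moment. GLI 2023 predicts slower late-life FVC decline than GLI 2012, and in the oldest adults it predicts a larger volume than any of the 2012 groups. If my endpoint were percent predicted, residents past that crossover would lose points at the update with no change in their lungs.

So where would a predicted value enter this trial? Entry depends on age and consent, and allocation is random. The endpoint is in millilitres, as is the baseline adjustment. Age, sex and height go into the model directly, with coefficients estimated from our own participants. Nothing draws on either GLI equation.

The update changes the comparison value printed beside the measurement. A breath of 2,100 mL is still recorded as 2,100 mL, whatever the reason the two reference curves differ.

I'll keep the standard analysis, regressing twelve-month FVC on trial arm and the planned covariates, and report the difference between arms in millilitres with its confidence interval.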